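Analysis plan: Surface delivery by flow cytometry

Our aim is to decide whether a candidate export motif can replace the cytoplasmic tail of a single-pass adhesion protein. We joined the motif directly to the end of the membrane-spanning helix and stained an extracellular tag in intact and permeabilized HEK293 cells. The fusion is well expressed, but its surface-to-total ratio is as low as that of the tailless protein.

We will withhold judgment on the motif until we have inspected the junction. A flush cut can remove a lysine or arginine that anchors the helix, trapping protein in the endoplasmic reticulum despite a functional signal. If one was lost, we will measure surface-to-total staining for four constructs: tailless, motif only, native basic residue only, and residue plus motif. A rise only in the last would suggest that export needs both, which restoring the entire tail could not reveal. Support for this effect comes from one receptor, so these constructs will test whether it applies here.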